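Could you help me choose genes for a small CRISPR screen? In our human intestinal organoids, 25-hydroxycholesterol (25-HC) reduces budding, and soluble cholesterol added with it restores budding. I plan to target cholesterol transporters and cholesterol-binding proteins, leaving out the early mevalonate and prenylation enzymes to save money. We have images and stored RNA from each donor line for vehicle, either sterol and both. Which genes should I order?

Cholesterol given with 25-HC can restore SREBP-2 target expression, so your rescued organoids may have regained the very enzymes you plan to omit. Whether organoids respond this way is uncertain, and your stored RNA can tell you before you order.

Run LDLR, HMGCS1, FDFT1 and DHCR7 across all four conditions. For each gene, take 2^(−ΔCt), with ΔCt being its Ct minus the reference Ct, and express this as a fraction of the same line's vehicle.

Should expression remain suppressed with both sterols, cholesterol is probably acting past the block, and your focused library is reasonable.

Should it rebound, the rescue gives you no grounds for narrowing the library. Extra supply, reactivated synthesis and loss of 25-HC activity would all look alike. Keep HMGCR, MVK, FDPS, GGPS1, FNTB and PGGT1B, along with FDFT1, DHCR7 and your transport genes.

You can then prioritise with a pilot. Try atorvastatin doses around 5 µM with and without 250 µM mevalonate, and see whether prenyltransferase inhibitors reproduce any budding defect.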